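When does a negative test mean that something is gone? Clumps of huntingtin protein can stain as empty rings with one antibody, although another fills them in. The centre contains protein, and the first antibody's site is probably less available there, for reasons unknown.

Lipid-anchored proteins normally move from water into a detergent layer. When aggregated, some stay behind and seem anchorless, probably because the lipid is buried. Both tests need their target to be on show.

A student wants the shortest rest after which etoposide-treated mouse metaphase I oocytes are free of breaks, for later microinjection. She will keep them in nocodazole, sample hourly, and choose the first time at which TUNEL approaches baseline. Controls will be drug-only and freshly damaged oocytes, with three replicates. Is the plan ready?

She is reading disappearance from a probe's failure to attach, while the surrounding structure may be changing. Progressive concealment would give a falling curve too.

- The antibody site or lipid matches the broken DNA end.
- The antibody or detergent matches the labelling enzyme.
- The clump probably matches the altered chromosome.

She therefore risks choosing too short a rest and injecting damaged cells.

The plan needs revising. Damaged bivalents recovering without microtubules become disorganised, and TUNEL can fall even below that of normally repairing oocytes while damage persists. Her controls can miss this because neither includes recovery from damage without a spindle. She should add a drug-free recovery arm, score cruciform bivalents at each time, and treat dim, disorganised spreads as probably under-labelled. She should choose the rest period from comet assays, which lyse the sample and need no labelling enzyme.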